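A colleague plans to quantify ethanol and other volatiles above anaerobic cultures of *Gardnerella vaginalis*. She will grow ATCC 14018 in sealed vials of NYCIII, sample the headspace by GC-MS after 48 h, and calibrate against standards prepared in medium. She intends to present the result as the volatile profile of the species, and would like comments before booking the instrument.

The measurement is reasonable, but one strain cannot support the intended claim. ATCC 14018, the type strain, releases no detectable formate during anaerobic growth, although UPII 315-A and isolates of several other *Gardnerella* species release it. For that product, this design would give the wrong answer about the species. Whether the strain is also unusual for ethanol or other volatiles is an open question, which she can address as follows.

1. List the compounds on which the conclusions will depend, and establish a detection limit for each in NYCIII.

2. Add UPII 315-A and, if available, a few independent *G. vaginalis* isolates. UPII 315-A is a positive control for formate, but its volatile output has to be measured like that of any other strain.

3. Grow every stock in triplicate from one batch of medium, anaerobically at 37°C for 48 h. Keep liquid and headspace volumes equal across vials.

4. Incubate uninoculated vials alongside them and subtract their signals. Rich medium has volatiles of its own, and ethanol used for disinfection can contaminate samples.

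5. Sample the headspace, including medium spiked with the target compounds to show that the method would find them.

6. Read OD600 for each vial. Repeat any comparison involving poor growth, since a missing peak from a weak culture says little about what the strain can make.

7. If formate is to be reported, measure it separately in supernatant with an enzymatic assay. Accept a negative only when growth is good and UPII 315-A tests positive in the same run.

8. Tabulate compounds by strain. Agreement among isolates supports a broader statement, while disagreement should be reported as variation within the species.

She should book enough instrument time for the added strains, then do any follow-up ethanol work in a stock that demonstrably makes ethanol, including ATCC 14018 if it qualifies.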